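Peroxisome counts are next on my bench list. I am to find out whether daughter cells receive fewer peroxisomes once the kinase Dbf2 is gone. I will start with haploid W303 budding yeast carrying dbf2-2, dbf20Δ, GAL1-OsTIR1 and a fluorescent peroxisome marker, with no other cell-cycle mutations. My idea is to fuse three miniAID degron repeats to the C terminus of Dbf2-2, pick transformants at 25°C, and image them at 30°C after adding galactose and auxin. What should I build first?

I need CDC14-TAB6-1 in place before tagging. In W303 dbf2-2 dbf20Δ cells, one or three C-terminal miniAID repeats are lethal without induction, mainly because too little of the phosphatase Cdc14 leaves the nucleolus. This dominant allele loosens Cdc14 anchoring and restores efficient growth, while galactose plus auxin still stops the three-repeat strain proliferating. Because it deregulates Cdc14, every peroxisome control must carry it too. Stopped growth does not prove complete removal, so a western blot will set my imaging time. I will cross the allele in, then add the tag.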